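Dim CD11b staining is easily misread as meaning that macrophages make little of this surface marker. Prolonged, warm detachment with Accutase lowers the signal by itself, probably through enzymatic cleavage, before the cells ever reach the cytometer.

Likewise, schistosome larvae treated with Proteinase K to improve antibody entry can show brilliant cilia but no nerves, probably because the nerves' antibody targets are digested. Both routine preparations subtract susceptible components from a sample that otherwise looks sound.

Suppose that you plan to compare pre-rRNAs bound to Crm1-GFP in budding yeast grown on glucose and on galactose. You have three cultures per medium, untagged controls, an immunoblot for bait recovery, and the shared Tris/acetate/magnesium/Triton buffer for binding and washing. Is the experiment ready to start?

Here the susceptible component is bound cargo, the treatment is the buffer, and the bait band offers the same false comfort as the cilia. Both media could appear to give no binding. For unknown reasons, this buffer can lose all Crm1's pre-ribosomes, including those with 35S, despite suiting assembly factors. There is no digestion to shorten, so replace the whole formulation.

1. Prepare 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors. Ran is unnecessary.
2. Add 500 µl to 250 µl of low-salt HEPES extract, with NP-40 at 0.2% final.
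3. Bind for two hours at 4°C, and wash four times in the phosphate buffer with 0.2% NP-40.
4. Confirm 35S, 27S and 20S enrichment before comparing media.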